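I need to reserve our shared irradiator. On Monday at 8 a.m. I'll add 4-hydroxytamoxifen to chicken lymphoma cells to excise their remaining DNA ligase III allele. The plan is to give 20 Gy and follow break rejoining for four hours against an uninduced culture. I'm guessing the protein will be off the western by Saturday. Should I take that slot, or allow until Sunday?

Take Thursday. In chicken DT40 lines, extracts lose nearly all ligation activity by days 2 to 3, although the LIG3 band is only starting to weaken. Apoptosis begins around day 4, your Friday, so weekend samples would mix radiation breaks with DNA fragmentation from dying cells.

Not every lab gets the same result, so check yours along the way. Make high-salt whole-cell extracts from at least 30 million cells on Monday, Wednesday and Thursday, scoring apoptosis each time. After overnight dialysis, blot each and incubate 0.5–2 µg with 50 ng cut plasmid in ATP and magnesium buffer for an hour at 25°C. Deproteinize and look for joined products on 0.7% agarose. Include dilutions of Monday's extract, a 5 µg depleted sample, and an add-back of 5 ng purified LIG3β.

Expect a substantial band in Thursday's extract, with little joining until you add ligase. That result will arrive on Friday, so don't hold the cells for it. Reserve Thursday morning and finish sampling by 8 p.m.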